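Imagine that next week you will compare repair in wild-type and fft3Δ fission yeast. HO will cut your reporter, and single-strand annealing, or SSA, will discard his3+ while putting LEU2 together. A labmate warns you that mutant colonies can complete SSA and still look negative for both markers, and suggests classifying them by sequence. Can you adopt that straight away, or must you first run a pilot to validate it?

You can adopt it straight away. In this very system, most or all mutant double negatives hold the SSA product, and reading them as end joining invents a change of pathway. The junction is direct evidence of repair.

So take 10–20 from each strain's nonselective plate, streak them out, and sequence the marker and cut site with parental and marker-positive controls. Call end joining only where you see its junction, and leave failed reactions unassigned. Wherever LEU2 is rebuilt and the intervening DNA is missing, count SSA, whatever the replica says.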